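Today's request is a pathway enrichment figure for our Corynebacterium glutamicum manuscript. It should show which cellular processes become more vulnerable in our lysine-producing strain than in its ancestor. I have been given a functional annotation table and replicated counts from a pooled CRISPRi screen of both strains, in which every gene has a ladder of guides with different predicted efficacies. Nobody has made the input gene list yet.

The enrichment can only reflect the genes I feed it. If I select them by area between curves, I risk losing whole processes that tolerate almost no repression. Such genes collapse in both strains over most of the ladder, and increased vulnerability shows only on its bottom rungs. Arithmetically, a gap of one log2 unit over a tenth of the range averages just 0.1. I therefore need to test the bottom separately.

First, I will convert counts to log2 fold changes against non-targeting guides at matched generations, and put efficacy s on a scale of 0 to 1.

Next comes a fit for each gene in each strain, f(s) = B/(1 + exp(−H(s − M))), with plateau B, steepness H and midpoint M. I must let M go negative, avoid anchoring f(0) at zero, and keep curves that are depleted throughout.

Writing D(s) for producer minus ancestor, I will take both the mean of D(s) and D(0). Where the ladder stops well short of zero, its lowest shared rung will do. Posterior draws incorporating replicate variation will give 95% intervals, and either interval excluding zero makes a candidate. False discovery adjustment must span both sets of tests.

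The crucial decision is to use the union, with no area requirement for D(0) hits. I will label each gene by score and sign, and send the negative ones into the enrichment.

Before that, I will plot producer against ancestor for each measure. Any overall drift from the diagonal becomes my baseline, although removing it could erase a real effect common to sensitive genes. Each D(0) hit needs several concordant weak guides with measurable counts. Genes saturated everywhere need an earlier sample or an unresolved label. Those driving our conclusion deserve individual tests with weak, strong and non-targeting guides, where I expect only the weak guide to separate the strains.

Evidence on how much this adds is thin, so I will compare the enrichment with and without the extra genes.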